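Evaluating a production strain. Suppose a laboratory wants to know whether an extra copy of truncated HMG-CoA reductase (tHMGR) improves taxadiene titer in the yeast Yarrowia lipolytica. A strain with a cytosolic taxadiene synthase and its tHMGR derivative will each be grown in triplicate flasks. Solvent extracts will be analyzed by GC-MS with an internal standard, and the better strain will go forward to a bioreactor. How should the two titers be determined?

The usual first move is to integrate m/z 122 or 272 at the expected retention time and compare the strains. This assumes that tHMGR adds nothing else to the signal. In some plant material, however, it raises a host compound that elutes almost with taxadiene and shares both ions, along with 257 and 107. Such a compound would raise all three flasks alike and resemble a reproducible improvement. Its occurrence in yeast has not been established, so test for it directly.

Build a strain with the same tHMGR cassette but no synthase, and culture and extract it with the others. Scan all three from m/z 30 to 300. Inspect the new strain's trace around the taxadiene position, then check the derivative's peak from edge to edge for foreign ions, including 218, 203, 175 and 147.

An empty control window and a consistent taxadiene spectrum permit ordinary integration. If either check fails, begin by varying the oven program or column, using pooled synthase-only and tHMGR-only extracts. Treat the gain as undetermined while any overlap remains, and select the bioreactor strain on resolved titers.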